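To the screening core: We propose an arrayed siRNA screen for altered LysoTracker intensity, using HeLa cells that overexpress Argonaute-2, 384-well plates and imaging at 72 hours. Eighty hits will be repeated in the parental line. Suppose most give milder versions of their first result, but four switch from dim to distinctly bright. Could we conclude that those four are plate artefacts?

The two rounds would differ in how effectively the cells silence a target, and your signal is free to move in either direction. Under those conditions, disagreement can be biological. A system might overcompensate for a partial loss and yet fail outright after a severe one.

Extra Argonaute-2 can strengthen knockdown. Modest depletion in parental cells might expand the acidic compartment, while deeper depletion in the screening line prevents acidification. Writing off the four could cost you genes central to lysosome function.

Our reason for suspecting this comes from C. elegans, where an RNAi-enhanced strain is not just a stronger version of wild type. Many dye-uptake hits weaken in normal worms, but a few reverse sharply. Depth and the tissues reached are both untested explanations, and only depth has a counterpart in your single cell type.

We would therefore treat the four as candidate reversals. We'd plate both lines together at matched density, in new well positions, and calculate log2 ratios to each line's non-targeting control. Two-sided intervals on opposite sides of zero, confirmed with an independent siRNA, would argue against an artefact. After checking the images for dying cells, we'd titrate each siRNA in the screening line, holding total RNA constant with control siRNA and measuring the remaining target. If depth explains the switch, knockdown matched to the parental level should turn those cells bright.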